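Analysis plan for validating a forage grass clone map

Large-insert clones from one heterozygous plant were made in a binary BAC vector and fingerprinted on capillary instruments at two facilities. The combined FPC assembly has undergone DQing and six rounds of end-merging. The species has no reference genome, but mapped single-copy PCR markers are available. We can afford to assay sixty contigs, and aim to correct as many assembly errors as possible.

Selection will rest mainly on the fraction of questionable (Q) clones, calculated as Q clones divided by all clones in each final contig. The DQer only reassembles at tighter cutoffs, so strongly supported false joins from the initial build can persist. Concentrating on weak merges would overlook them, and most would probably survive another rebuild.

Up to forty places will go to contigs exceeding roughly 20% Q or showing linkage conflicts, starting with those meeting both criteria. Tiny contigs with one Q clone will be discounted. The remainder will go to random low-Q contigs and late merges.

We will assay several clones from each part of every selected contig. A chimera call will require at least two clones on each of two linkage groups, and distant clusters within a group will also be investigated. Isolated discordant clones will be removed or reassigned. Confirmed chimeras that resist stricter rebuilding will be divided manually and rechecked.

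Because support for the threshold is limited and differs among laboratories, Q fraction alone will never trigger a split. We will widen the search if high-Q and random contigs show similar confirmation rates.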